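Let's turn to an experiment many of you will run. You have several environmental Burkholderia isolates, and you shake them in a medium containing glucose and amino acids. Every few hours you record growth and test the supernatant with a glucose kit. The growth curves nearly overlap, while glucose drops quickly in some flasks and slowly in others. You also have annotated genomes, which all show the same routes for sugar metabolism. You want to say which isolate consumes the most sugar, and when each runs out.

Very different glucose losses with nearly the same biomass should catch your attention. Where did the extra carbon go? It may still be in the broth. These bacteria can oxidize glucose to gluconate, which holds all six carbons and gives no signal in your kit. Meanwhile, they can grow on amino acids, returning to the gluconate when glucose is low.

You might search those genomes, find no glucose dehydrogenase and feel reassured. But an annotation only lists what was recognized. A culture without that entry can still accumulate a third, or even nine-tenths, of its glucose as gluconate, and colony variants of one strain can differ. The evidence for those amounts is narrow, so you have to measure your own flasks.

First, save uninoculated medium, and collect cell-free supernatants from early growth into stationary phase. Sample closely around glucose depletion, since a final sample can miss the gluconate entirely.

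Second, measure glucose and gluconate in the same samples, with separate enzymatic assays or proton NMR with an internal standard. Look for 2-ketogluconate too.

Third, and this matters most, add them up. Call the millimolar total S. Net sugar carbon consumed, in millimoles per liter, is six times the fall in S. Imagine that ten millimolar glucose becomes one of glucose and seven of gluconate. Ninety percent of the glucose has gone, but only twenty percent of the carbon.

Fourth, plot each compound and the total against growth. Consumption is detectable when the total falls beyond replicate scatter, and the sugar is exhausted when the total is gone.

Fifth, ask whether the biomass fits the carbon removed, counting amino acids and organic acids. Remember that some consumed carbon is respired or secreted.

If oxidation products stay negligible throughout, glucose loss is a fair estimate of uptake. If you never measured them, report glucose disappearance, which gives only an upper bound on consumption.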